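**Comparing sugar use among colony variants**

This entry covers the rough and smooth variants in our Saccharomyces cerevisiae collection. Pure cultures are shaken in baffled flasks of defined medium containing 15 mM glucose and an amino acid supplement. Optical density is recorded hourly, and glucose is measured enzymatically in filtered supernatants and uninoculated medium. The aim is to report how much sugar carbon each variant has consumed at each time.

1. Calculate sugar carbon consumed, in mmol/L, as 6 × the fall in glucose in mM, because each glucose carries six carbons.
2. Confirm the organism on the culture record. Aerated Burkholderia, Pseudomonas and their relatives can leave much of their glucose outside as gluconate, even without an annotated glucose dehydrogenase, so they require glucose plus gluconate. Baker's yeast imports glucose directly, so the glucose readings suffice here.
3. Compare variants using replicate means and spread, so that assay noise is not read as a difference in uptake.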